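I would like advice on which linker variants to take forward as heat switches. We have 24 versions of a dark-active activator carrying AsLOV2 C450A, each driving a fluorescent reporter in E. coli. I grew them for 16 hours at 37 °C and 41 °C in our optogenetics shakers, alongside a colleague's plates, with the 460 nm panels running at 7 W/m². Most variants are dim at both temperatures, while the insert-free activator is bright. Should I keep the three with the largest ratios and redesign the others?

Repeat the screen in darkness before discarding anything. Your plates received 7 W/m² × 57,600 seconds, about 400 kJ/m², which is enough to turn C450A hybrids off even with shaking. The mutation covers brief handling light, but overnight illumination can produce a lit-like state, probably through flavin photoreduction.

An excellent heat switch could therefore have been off at 37 °C because of the panels, leaving heat nothing to repress. Your present ranking may favor variants that respond weakly to light, and you could end up redesigning your best ones.

Regrow all 24 at both temperatures with the panels off or under ventilated, opaque covers. Add an illuminated 37 °C plate, and verify the liquid temperatures. Put the insert-free activator and an activator-free strain on every plate.

Normalize fluorescence to density, then rank by the dark 37 °C value divided by the dark 41 °C value. Advance variants that combine a large ratio with strong output at 37 °C. Some insertions may simply be broken, so redesign those that remain dim in darkness.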